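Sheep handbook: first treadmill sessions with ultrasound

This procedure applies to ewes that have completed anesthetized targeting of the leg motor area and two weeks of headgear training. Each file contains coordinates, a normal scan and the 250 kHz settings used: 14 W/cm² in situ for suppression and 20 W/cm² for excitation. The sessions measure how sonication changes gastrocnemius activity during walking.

1. Calculate in situ pulse-average intensity as 0.26 times the free-water value, to allow for the skull. Multiply by duty cycle for the temporal average.
2. Treat the filed settings as provisional. Most awake ewes may flinch or shake their heads at them, regardless of training, low duty cycle or normal scans.
3. Before recording, apply ten seconds of suppressive pulsing or five excitatory bursts. Check each scheme, because tolerance can differ.
4. **Lower and retest until the ewe shows no reaction.** Disturbance compromises both welfare and recordings. Anticipate roughly 5 W/cm², occasionally much less. This guide has little evidence behind it, so test every animal.
5. Log her intensity and match it off target, so controls receive comparable exposure. Randomize on-target, off-target and no-ultrasound sessions, and film them to exclude stray movements.
6. Compare bilateral rectified electromyograms with baseline in 30-second segments, because a tolerated dose still needs to work. Suppression should be contralateral, reversible, absent from controls and a few percent in size. Treat conspicuous movement during excitation as probable disturbance.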